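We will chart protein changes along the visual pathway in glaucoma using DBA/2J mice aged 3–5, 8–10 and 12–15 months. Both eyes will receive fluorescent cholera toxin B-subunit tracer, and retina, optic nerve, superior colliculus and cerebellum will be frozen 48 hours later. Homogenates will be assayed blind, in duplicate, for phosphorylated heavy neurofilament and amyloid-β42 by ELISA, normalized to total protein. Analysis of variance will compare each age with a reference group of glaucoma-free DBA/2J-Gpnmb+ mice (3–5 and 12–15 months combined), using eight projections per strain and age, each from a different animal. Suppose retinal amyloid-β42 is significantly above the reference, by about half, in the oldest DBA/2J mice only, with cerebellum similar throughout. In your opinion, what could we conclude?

Let's follow the amyloid-β42. It is cut from its precursor in retinal cells, then cleared, carried down axons or retained. Failing transport could hold more in the retina, so a rise needn't mean greater production. The tracer injection may irritate the eye, but both strains receive it. On homogenization, some peptide sticks to tubes or stays with insoluble material, so the ELISA sees the extractable pool. With matched handling, those losses should be similar across groups. We then divide by total protein. Could ganglion cell death shrink that denominator enough? We would need to lose a third of the retina's protein, and ganglion cells contribute far less than that.

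Next we divide by the reference, where we might worry that young controls drag the baseline down and make ordinary ageing look like disease. Let's put young controls at 1 and old controls at x. With equal numbers, the pool is (1 + x)/2. For ageing alone to put old mice 50% above it, x must be 3. A more plausible rise, say roughly 20%, would give a pool of 1.1 and diseased retinas at 1.65, still nearly 40% above their age-matched controls.

Tripling is a lot to ask of native mouse amyloid by 12–15 months. It would also put young mice at half the reference and split the controls into two obvious clusters. The steady cerebellum argues against a general ageing or assay effect, although it can't exclude a retinal one. We already have the old controls, so showing that comparison costs nothing.

We can reasonably conclude that extractable retinal amyloid-β42 rises in association with late-stage glaucomatous disease in DBA/2J mice, without a brain-wide increase. Pooling may shift the size somewhat, but is unlikely to have created the effect. We haven't shown which cells hold the peptide, or whether it causes damage or follows it.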